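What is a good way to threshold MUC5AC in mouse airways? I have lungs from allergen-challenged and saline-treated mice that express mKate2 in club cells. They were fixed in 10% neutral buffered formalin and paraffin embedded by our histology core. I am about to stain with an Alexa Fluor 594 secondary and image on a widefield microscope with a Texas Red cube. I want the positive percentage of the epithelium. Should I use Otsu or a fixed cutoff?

Your red image will be the sum of everything that cube collects, and you should expect that to include mKate2. In airway epithelium, the protein can remain visible after formalin fixation, embedding and dewaxing, with neither retrieval nor immunostaining. Its excitation and emission maxima (roughly 588/633 nm) sit close to your dye's (590/617 nm).

Leaving background aside, either thresholding method gives you:

Positive area = MUC5AC area + reporter area above the cutoff − area shared by both.

Club cells are abundant, so this could be several times the true value, especially in saline airways with little mucin. Your choice of dye matters much more than your algorithm.

1. Hold off on staining. Dewax and rehydrate a reporter lung section, mount it with DAPI alone, and take pictures in all your channels.
2. Repeat with reporter-negative lungs processed the same way. Match allergen and saline groups, because inflammation can alter autofluorescence, and keep exposure and display ranges identical. Solidly filled club cells seen only in reporter mice indicate mKate2.
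3. Detect MUC5AC with Alexa Fluor 647, exciting around 640 nm, once you have checked the first slide for bleed-through. You could use 488 if your green background allows.
4. Use those controls to choose a fixed cutoff. The reporter-only lung should measure nearly zero in your mucin channel.
5. Check that the antibody stains specifically in reporter-negative lung, then divide positive area by epithelial area in your samples.

Replace any slides you have already stained with 594. A higher cutoff will not distinguish equally bright mucin and reporter, and masking club cells can take mucin with them.

As a bonus, you can locate expressing cells on the DAPI-only slide and compare them with periodic acid-Schiff staining on the next section.

The retained fraction of fluorescence is unmeasured, and the interference is predicted from spectra, so rely on your controls. Other fluorescent proteins need their own check.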